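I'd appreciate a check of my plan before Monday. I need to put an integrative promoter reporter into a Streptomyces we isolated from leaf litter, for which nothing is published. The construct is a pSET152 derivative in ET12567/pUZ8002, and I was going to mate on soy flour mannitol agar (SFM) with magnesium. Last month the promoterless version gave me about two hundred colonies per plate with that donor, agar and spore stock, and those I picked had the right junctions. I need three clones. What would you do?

Go ahead on SFM with the same donor. Comparing agars and donors matters when an isolate has never been conjugated, because a medium that supports growth may still yield no exconjugants. Your promoterless control has already shown that this combination works in your strain, and a small insert is unlikely to change that.

Follow last month's procedure. Typically, that means heating the spores for ten minutes at 50 °C, pregerminating them, mixing them with washed donor cells and spreading them on SFM containing 10 mM MgCl₂. Give them 14–20 hours at 30 °C, then overlay with the nalidixic acid and apramycin concentrations you used before. Two or three plates should provide far more clones than you need. Add one mating with a donor lacking the reporter plasmid to check the selection.

Purify about six colonies so that you have spares. Keep three that show both junction products and no empty attachment site, and measure their reporter signal against your promoterless strain grown under the same conditions.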